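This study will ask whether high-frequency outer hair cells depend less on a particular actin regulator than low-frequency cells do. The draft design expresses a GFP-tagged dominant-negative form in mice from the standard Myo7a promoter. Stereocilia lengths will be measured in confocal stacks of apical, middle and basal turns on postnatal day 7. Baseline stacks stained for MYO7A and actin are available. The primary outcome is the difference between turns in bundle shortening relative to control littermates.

The comparison requires similar transgene levels across turns, so the promoter will be replaced before animals are generated. The Myo7a fragment mirrors the canonical isoform, with high activity in inner hair cells, low activity in apical outer hair cells and effectively none in basal ones, where another start site probably provides the MYO7A. Normal basal bundles would therefore look like resistance even if those cells simply lacked the inhibitor. Statistical adjustment cannot recover an effect in cells that receive no dose.

The revised allele will contain CAG, a floxed stop cassette, the fusion and polyA, activated by Atoh1-Cre. Postnatal drivers may act too late. Controls will carry Cre alone.

Because uniformity is not established for this replacement, expression will be analyzed first. Day 7 samples will be imaged under identical conditions, and the GFP-positive fraction and GFP intensity divided by MYO6 intensity will be reported separately for inner and outer hair cells in each turn. The genotype-by-turn interaction in stereocilia length will be interpreted as differing dependence only if outer hair cell expression is comparable throughout.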